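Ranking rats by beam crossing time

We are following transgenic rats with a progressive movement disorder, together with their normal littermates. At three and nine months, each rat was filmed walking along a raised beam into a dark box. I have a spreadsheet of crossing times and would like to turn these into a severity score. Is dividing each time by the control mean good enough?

A crossing time reflects both how well an animal moves and how much it hurries, so poor coordination can come with a short time. Among Huntington's disease mice, BACHD animals aged 2 to 12 months can beat controls on pole and beam tests, and young N171-82Q animals can descend a pole sooner, despite rotarod deficits. Poor braking and eagerness to escape a height are possible, untested explanations. Your ratio could therefore rank a rushing, stumbling rat as the healthiest.

Go back to the films with genotype hidden. Separate the wait before starting from the crossing itself, and count foot slips and falls on every run. Compare genotypes at each age with two-sided tests. If the transgenic rats are quicker but slip more, base severity on the errors, and see whether rotarod performance agrees.

Even in mice, laboratories disagree on the direction, and it may not carry over to rats. Establish it for your own line, age and beam in a pilot before giving time any weight in the score.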